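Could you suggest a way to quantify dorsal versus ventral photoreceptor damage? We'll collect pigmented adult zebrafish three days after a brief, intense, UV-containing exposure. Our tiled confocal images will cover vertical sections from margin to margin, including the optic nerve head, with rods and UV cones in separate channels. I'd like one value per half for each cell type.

You'll need a border in a continuous sheet, and the most conspicuous feature will be tempting. But conspicuous features needn't be central, and using an eccentric one transfers part of one half to its neighbour.

Here the temptation is the nerve head, which lies ventrally. Much of the rod lesion falls between it and the true middle, so splitting there can turn mainly ventral damage into a dorsal result.

Split at the arc's midpoint instead. Trace from the ventral margin to the dorsal margin to get length L, and record each subtype's ventral and dorsal lesion borders, a and b, along that trace. UV cone borders are sharp. For rods, use a fixed cutoff, such as at least 50% rhodopsin loss against matching unlesioned retina. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Report both as percentages of L/2.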